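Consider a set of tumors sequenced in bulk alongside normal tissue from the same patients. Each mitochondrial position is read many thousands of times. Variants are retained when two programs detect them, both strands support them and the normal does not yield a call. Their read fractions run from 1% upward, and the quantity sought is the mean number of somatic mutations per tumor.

First compare the substitution spectrum below 5% with that above it, and count only above 5% unless they agree. The reason follows from how calls form.

An observed read fraction combines true heteroplasmy, systematic error and sampling noise. Depth shrinks only the last. An error present on both strands at 1.3% in the tumor and 0.7% in the normal can therefore satisfy both programs.

Each low bin (1–2%, 2–3%, 3–5%) is thus a mixture with some artifact share a. Let a suspect substitution, such as T>G, form a fraction r of real mutations, estimated above 5%, and a larger fraction q of artifacts. Its fraction in the bin is

p = (1 − a)r + aq.

Since q cannot exceed 1,

a = (p − r)/(q − r) ≥ (p − r)/(1 − r).

A crowded bin with excess T>G therefore suggests overcounting, and should be reported as unresolved. The bound assumes that real mutations share one spectrum at all heteroplasmies. The 5% default is empirical and rests on limited evidence, so run this comparison for your own workflow.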